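Living material takes its recent history into whatever you do with it next. Consider protein-producing yeast, waiting in slow continuous culture for a shift to almost no growth. Keep it waiting longer, and afterwards it can need more sugar just to maintain itself, and survive less well. We don't know why. Every culture is nominally at steady state, yet the waiting period still counts.

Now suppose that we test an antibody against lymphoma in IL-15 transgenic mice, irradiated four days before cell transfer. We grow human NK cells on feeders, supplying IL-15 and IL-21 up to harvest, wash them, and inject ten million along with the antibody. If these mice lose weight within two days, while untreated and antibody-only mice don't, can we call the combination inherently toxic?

Ask what those cells were doing yesterday. Their expansion flask is the yeast's holding vessel, and injection is the shift. Calling them washed tells you as little about their past as calling the yeast steady.

Now, the yeast can't tell you which way things will go. You have to know that NK cells fresh from this stimulation can make irradiated recipients lose weight within 24–48 hours on their own, drastically with some donors. Lingering activation is probably responsible. You could abandon a useful combination over a feeding schedule.

With yeast you cap the wait, but here you add one. Wash the cells and give them their final two to four days in RPMI with 10% serum and no cytokines. The evidence is from one laboratory, but this can prevent the weight loss and accompanying IFN-γ release, apparently sparing engraftment and antibody-dependent killing. Check that the activation marker CD69 falls while the antibody receptor CD16 holds. Then test the combination with rested cells, include an NK-only group, and weigh daily.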